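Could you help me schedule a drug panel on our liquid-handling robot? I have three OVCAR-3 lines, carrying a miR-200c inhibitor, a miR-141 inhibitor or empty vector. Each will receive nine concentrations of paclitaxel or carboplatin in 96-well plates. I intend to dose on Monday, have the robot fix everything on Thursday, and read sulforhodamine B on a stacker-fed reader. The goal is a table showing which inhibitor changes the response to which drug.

The main change is to book a second fixation on Saturday, 120 hours after dosing. With either microRNA inhibited, OVCAR-3 cells resist paclitaxel by 72 hours but show no apparent carboplatin resistance. By 120 hours, their carboplatin resistance is more than 10-fold. A table built from Thursday's plates would wrongly show an effect confined to paclitaxel.

1. Seed three sets of plates from the same suspensions, for fixation at dosing, 72 hours and 120 hours. Include the empty-vector line in every set.

2. Try 2,500 or 5,000 cells per well, and confirm that untreated wells of each line keep growing for the full five days. Seed fewer if they become crowded and level off.

3. Add dilutions at the bottom of the carboplatin series, so that a lower IC50 after the long exposure still falls within your range.

4. On Monday, dose two sets, leaving untreated wells for each line, and fix the third to record the starting signal.

5. Fix one dosed set on Thursday and the other on Saturday. Stain and read all plates in the same way, and subtract the blanks.

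6. Express each reading relative to the untreated wells of the same line on the same day. Fit the curves and divide each inhibitor line's IC50 by the vector line's IC50.

7. Correct for growth using GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated reading, U is the untreated reading and T0 is Monday's reading for that line. Plot GR against concentration.

8. Repeat the whole schedule with independent cultures, and give each exposure its own column of ratios and confidence intervals.

When you fill in the table, reserve "no detectable difference through 120 hours" for curves that overlap on both days. Mark a Saturday gap that disappears in the GR plot as possibly due to unequal growth. Where the gap holds, enter that line as resistant at 120 hours.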